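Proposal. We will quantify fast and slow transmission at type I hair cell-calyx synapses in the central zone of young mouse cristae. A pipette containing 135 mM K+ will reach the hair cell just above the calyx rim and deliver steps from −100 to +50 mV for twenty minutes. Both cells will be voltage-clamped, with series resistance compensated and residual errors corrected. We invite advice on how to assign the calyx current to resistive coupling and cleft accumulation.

Review. The customary objection is voltage error from large currents, which your series resistance correction answers.

My concern is that the stimulus has a second possible route to the recorded cell. A pipette passes current by moving ions, and if it comes unsealed beside a sensitive membrane, it becomes a local applicator. Larger commands deliver larger doses, exactly on cue, so neither grading nor timing shows which route was taken.

Your hair cell pipette could then pass several nanoamps or more beside the calyx. The resulting inward current, probably caused by ejected K+, has both a fast and a slow phase. You would assign each a synaptic mechanism when both were artifacts.

The proposal should therefore require evidence of an intact hair cell in the same sweeps before any components are assigned. Inspect the presynaptic current without leak subtraction, which conceals failure. Require capacity transients during ±10 mV steps around −100 mV, a curved current-voltage relation and tail currents. Judge by shape, since a real cell's 80 nS is close to an open electrode's 100 nS.

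For supporting evidence, compare the calyx jumps at onset and offset, and fit its relaxation after its own +10 mV step. Symmetric jumps, or a time constant within about 10% of the evoked one, point to the artifact. These figures rest on limited recordings, so base exclusion chiefly on the presynaptic evidence, and decompose only the responses that remain.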